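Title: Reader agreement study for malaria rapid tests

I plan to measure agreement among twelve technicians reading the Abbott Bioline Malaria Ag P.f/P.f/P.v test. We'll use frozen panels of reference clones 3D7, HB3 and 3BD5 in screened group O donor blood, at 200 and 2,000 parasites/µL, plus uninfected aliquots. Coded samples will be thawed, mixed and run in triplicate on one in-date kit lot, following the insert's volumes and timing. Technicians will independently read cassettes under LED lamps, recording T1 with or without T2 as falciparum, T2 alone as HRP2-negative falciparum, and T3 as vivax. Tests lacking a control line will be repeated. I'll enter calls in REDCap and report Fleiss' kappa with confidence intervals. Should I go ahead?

Let's start with what each sample can put on the strip. T1 detects HRP2, T2 detects falciparum LDH, and T3 detects vivax LDH. Clone 3D7 makes both HRP2 and the related HRP3, while HB3 lacks HRP3 but retains HRP2, so both should produce T1. Cross-reacting HRP3 could give an HRP2-deleted parasite a T1 line and empty our T2-only category. However, 3BD5 lacks both genes, so that concern falls away.

Next, the antigen has to survive freezing and reach the membrane. Thawing lyses the cells, but the test lyses them anyway, and mixing the whole aliquot keeps the released antigen in the sample. LDH is less stable than HRP2 and its line is generally less sensitive, so 3BD5 at 200 parasites/µL may look faint or negative. That would matter for sensitivity, but we are measuring whether people agree about the same cassette. Faint lines provide a useful challenge, while the 2,000 parasites/µL samples should supply clearer T2-only patterns.

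Once developed, a line could change between the first and twelfth reader. At roughly half a minute each, though, we need about six minutes, which fits the reading window you have committed to following. Repeating tests without a control line is also reasonable when the question concerns valid cassettes.

Finally, the calls become a kappa. All three clones are falciparum, so nothing in the panel supplies vivax LDH. Any T3 call would reflect a misreading or a nonspecific line. We can still calculate kappa, but a high value could conceal poor recognition of real vivax bands.

I would go ahead with one precaution: report the result as agreement on falciparum, HRP2-negative falciparum and negative calls, stating that vivax recognition was untested. I am fairly confident the panel supports that comparison, and the main remaining risk is that someone takes it as covering all three test lines.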